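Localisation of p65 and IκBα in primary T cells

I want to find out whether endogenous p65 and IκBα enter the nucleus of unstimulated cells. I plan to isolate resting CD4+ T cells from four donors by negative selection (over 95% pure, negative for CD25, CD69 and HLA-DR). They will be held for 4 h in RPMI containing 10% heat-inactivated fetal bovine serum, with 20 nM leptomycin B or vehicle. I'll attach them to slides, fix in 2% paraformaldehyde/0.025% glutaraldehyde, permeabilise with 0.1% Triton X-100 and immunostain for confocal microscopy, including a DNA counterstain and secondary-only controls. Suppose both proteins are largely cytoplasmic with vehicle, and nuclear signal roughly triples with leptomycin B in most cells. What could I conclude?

Leptomycin B blocks CRM1-dependent export, so proteins that enter the nucleus and normally leave by that route accumulate there. Could serum be driving the entry? Resting T cells need antigen receptor signals or inflammatory cytokines to activate NF-κB appreciably, and 10% heat-inactivated serum supplies little of either. Your vehicle cells also see the same serum and keep p65 cytoplasmic, which argues against activation.

You could conclude that endogenous p65 and IκBα both enter the nucleus of unstimulated CD4+ T cells, and that CRM1-dependent export keeps them mainly cytoplasmic. A response in most cells rules out a few activated contaminants as the source. The staining does not establish whether they travel together.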